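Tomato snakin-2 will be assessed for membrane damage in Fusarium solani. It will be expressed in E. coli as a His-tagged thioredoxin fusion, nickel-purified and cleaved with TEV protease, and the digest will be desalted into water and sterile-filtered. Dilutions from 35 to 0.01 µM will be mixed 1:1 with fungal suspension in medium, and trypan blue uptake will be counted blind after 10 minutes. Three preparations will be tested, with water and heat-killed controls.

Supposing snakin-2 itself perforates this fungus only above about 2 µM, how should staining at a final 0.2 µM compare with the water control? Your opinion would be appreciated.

Because the digest is not repurified, the fungus receives snakin-2 together with roughly equimolar His-tagged thioredoxin, a smaller amount of TEV protease and any uncleaved fusion. These passengers could conceivably damage or clump cells, and water would not control for that. To change the result, however, they would have to admit trypan blue within ten minutes at 0.2 µM, which is only about 3 µg/mL of tag. Thioredoxin is a soluble, acidic protein with no expected pore-forming activity, and TEV is highly sequence-specific, so this is unlikely. Clumping alone would not make intact cells take up dye.

Imidazole, salt and reductant from purification and cleavage could also stress cells. Desalting removes most of these, and reaching 0.2 µM from the 35 µM stock dilutes the remainder 175-fold. The osmotic effect of adding water is shared by the control. Any loss of cationic peptide to the filter or plastic would only lower a dose that is already tenfold below the threshold.

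Staining at 0.2 µM should therefore be essentially the same as in the water control, showing only background dead cells, while heat-killed cells stain strongly. Increased uptake should appear only above about 2 µM final concentration.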